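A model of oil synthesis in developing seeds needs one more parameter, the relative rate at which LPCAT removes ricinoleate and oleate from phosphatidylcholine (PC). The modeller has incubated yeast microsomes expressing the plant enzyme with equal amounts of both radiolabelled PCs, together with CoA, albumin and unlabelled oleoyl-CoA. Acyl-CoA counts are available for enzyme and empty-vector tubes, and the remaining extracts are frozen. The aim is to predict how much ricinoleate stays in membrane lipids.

Let T be the amount of an acyl group transferred to CoA, S its specific radioactivity, and h the fraction subsequently hydrolysed by yeast thioesterases. Ignoring background, the acyl-CoA counts are A = ST(1 − h), and the free acid counts are F = STh.

Using A alone distorts the ricinoleate-to-oleate ratio by the factor (1 − h for ricinoleate)/(1 − h for oleate). That factor is tiny. Without albumin, ricinoleoyl-CoA is hydrolysed about five times faster, and albumin effectively protects only oleoyl-CoA. Unlabelled oleoyl-CoA does not stop the loss. The model could therefore receive an inverted preference and leave too much ricinoleate in PC.

Adding A and F eliminates h. With B as the empty-vector counts in both pools:

T = (A + F − B)/S.

Obtain A from the washed aqueous phase plus protein, and F by thin-layer chromatography of the chloroform phase. Give the model the ratio of the two T values.

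This derivation assumes that F arose through acyl-CoA. Test that by adding the CoA scavenger dithionitrobenzoic acid in excess over free thiols. Both products should fall to traces, whereas phospholipase release would persist.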